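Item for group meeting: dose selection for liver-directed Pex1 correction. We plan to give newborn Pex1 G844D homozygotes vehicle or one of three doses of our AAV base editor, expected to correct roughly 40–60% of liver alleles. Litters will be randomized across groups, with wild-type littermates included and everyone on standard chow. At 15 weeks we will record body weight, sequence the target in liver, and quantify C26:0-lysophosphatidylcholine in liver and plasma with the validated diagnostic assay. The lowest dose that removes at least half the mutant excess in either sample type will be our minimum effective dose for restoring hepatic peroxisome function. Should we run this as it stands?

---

The decision rests on C26:0-lysophosphatidylcholine falling when hepatocytes are corrected, so I need to know whether a rescued liver could fail that test. Dilution of AAV during neonatal growth matters little because edits are inherited by daughter cells. Randomization handles litter effects, and correcting 40 to 60% of alleles should rescue many hepatocytes in a recessive disease.

Where does the marker come from, though? Cells throughout the body make very long chain lipids, and much of the mouse will remain mutant. Plasma levels could therefore stay high despite working liver peroxisomes. Accepting either sample type helps, but the two are not independent. Liver takes up circulating lysophospholipids, and a homogenate includes blood, uncorrected hepatocytes and nonparenchymal cells. The marker also reflects phospholipid remodelling, which puts it a step away from peroxisomal oxidation. Diagnostic validation shows that it identifies affected individuals, without establishing that it tracks repair of one organ. With roughly half the alleles corrected, even a modest persistent pool could make every dose miss the halfway threshold.

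Would the other measurements tell me what had happened? Sequencing shows editing without function, and body weight is too nonspecific. Phytanic and pristanic acids depend on the chow. The C27 bile acid intermediates DHCA and THCA fit better, since hepatocytes make them and need peroxisomes to convert them into mature C24 bile acids.

I would not run the decision rule as it stands. I see a substantial risk, though no certainty, that it would overestimate the required dose or reject an effective treatment. I would keep the animal design, define the minimum effective dose by the fall in liver and plasma C27 intermediates relative to vehicle mutants and wild types, and retain C26:0-lysophosphatidylcholine as a secondary outcome.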